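A molecular biologist would naturally assume that a methylation-sensitive enzyme spares a methylated site. With Eco72I, however, methylation of just one strand gives only partial protection, and overnight incubation cuts a substantial share of the DNA. Why the block leaks is unknown.

A speech scientist might likewise trust software set to remove all variation from the vowels that speakers hear through headphones. About half can remain, probably owing to imperfect tracking and filtering, so speakers may still correct themselves by ear. The mechanisms differ, but both interventions merely reduce what they are believed to abolish.

**Worked case**

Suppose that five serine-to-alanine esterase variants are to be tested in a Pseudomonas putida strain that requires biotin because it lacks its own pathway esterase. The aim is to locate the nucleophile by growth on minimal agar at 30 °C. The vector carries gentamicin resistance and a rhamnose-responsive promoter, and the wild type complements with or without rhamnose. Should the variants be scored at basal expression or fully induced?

Here too a modification is trusted to abolish an activity, and any remainder will matter if the system responds to small amounts. The substitution corresponds to the methyl group or software setting, and the cell, like the speaker, may manage on what gets through. In E. coli, which needs mere traces of biotin, an overproduced nucleophile mutant can support growth. The same is a reasonable suspicion in P. putida, where it would wrongly clear all five serines.

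Choose basal expression, with 0.1 U/mL avidin in the agar and an empty-vector control that must fail. Streak induced plates in parallel to check for masking. A variant growing only on these is severely impaired, as expected after loss of the nucleophile. Since instability can look the same, purify it and compare it with the wild type over a dilution series, starting with 3 to 100 nM enzyme.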